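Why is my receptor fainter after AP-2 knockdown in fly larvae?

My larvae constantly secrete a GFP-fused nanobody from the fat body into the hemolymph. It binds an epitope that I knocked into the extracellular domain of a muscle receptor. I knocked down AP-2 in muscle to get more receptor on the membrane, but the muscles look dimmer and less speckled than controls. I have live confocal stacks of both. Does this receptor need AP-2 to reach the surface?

Best answer: Most people would start hunting for a delivery defect, but reduced uptake alone could explain this. Your nanobody is never washed away, and it rides into the muscle on the receptor. Despite acidity and degradation, that internal store can outshine the membrane.

At steady state, total signal is S(1 + kT), where S is surface fluorescence, k the internalization rate constant and T the lifetime of internal fluorescence. If kT were 3, a complete block would dim the muscle unless surface signal at least quadrupled.

First, sum background-subtracted punctate and diffuse GFP in your controls to see which dominates. Surface clusters also look punctate, so check overlap with Rab7 and AP-2. Then measure total intensity and puncta density separately in each genotype. If endosomes dominate and both measures fall, suspect lost uptake.

Confirm that nanobody is still secreted, and use an endogenous cytoplasmic red tag to check receptor expression and distribution. The evidence for such dimming comes from one receptor in one worm neuron type, so measure its size in muscle yourself.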